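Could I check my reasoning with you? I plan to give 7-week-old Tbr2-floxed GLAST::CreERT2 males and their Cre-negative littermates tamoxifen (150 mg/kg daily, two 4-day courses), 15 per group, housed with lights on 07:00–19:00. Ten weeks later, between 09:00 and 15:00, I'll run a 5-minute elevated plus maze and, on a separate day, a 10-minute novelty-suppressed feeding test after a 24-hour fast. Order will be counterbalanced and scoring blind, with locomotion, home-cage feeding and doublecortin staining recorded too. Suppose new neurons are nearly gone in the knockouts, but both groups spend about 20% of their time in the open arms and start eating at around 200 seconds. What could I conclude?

A null result is informative only if the procedure left room for a difference to appear. Tamoxifen acts on oestrogen receptors and can disturb weight and progenitor proliferation, while its oil vehicle and repeated injections can irritate the peritoneum. Both groups receive these, however, and ten weeks allows ample clearance. To erase the contrast, treatment would have to abolish most neurogenesis in the controls too, which the doublecortin result excludes.

The fast also does more than motivate eating. A day without food raises corticosterone, and intense hunger could override hesitation. Yet a latency of 200 seconds is well clear of both immediate feeding and the 600-second cutoff, and home-cage feeding checks appetite. Several days of refeeding should protect any subsequent maze test. Likewise, 20% open-arm time leaves room for movement in either direction.

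The lighting schedule matters more. Every test falls two to eight hours into the resting phase, so the mice are roused when arousal and basal corticosterone are relatively low. Sharing this condition does not make it cancel. The hippocampus helps regulate the stress response, which varies strongly across the day, so new neurons could influence behaviour during the active phase while contributing little during rest. Counterbalancing and normal locomotion cannot reveal that interaction. It need not be enormous either: with a rough standard deviation of ten percentage points, shrinking a ten-point difference to three would usually make it undetectable with 15 mice per group. Both assays share this blind spot, so their agreement offers little reassurance.

The supported conclusion is that near-complete loss of neurogenesis produced no large change in these measures in males tested during the light phase. It would not show that new neurons are dispensable for anxiety-like behaviour, because an active-phase difference could well have been missed. Settling that requires separate, test-naive cohorts in the light and dark phases, under matched dim test illumination, with a direct test of the genotype-by-phase interaction.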